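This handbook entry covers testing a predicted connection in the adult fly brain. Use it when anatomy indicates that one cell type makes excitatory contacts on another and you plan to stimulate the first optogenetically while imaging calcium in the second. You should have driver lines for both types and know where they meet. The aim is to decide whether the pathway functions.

1. Record dendrites at the contact in saline, separating sexes and excluding axons, because wiring and responses can differ. A clear response is sufficient.
2. Never stop at silence. Inhibition completely hides the calcium response of male aDNs to LC10a.
3. Check that your connection does not use GABA-A, GABA-B or glutamate-gated chloride receptors, which the next step blocks.
4. Incubate for 15 minutes in 150 µM picrotoxin with 50 µM CGP54626, and reimage the same dendrites during stimulation in the drugs. If inhibition is masking your pathway too, this step gives it a chance to show. Also test 300 µM picrotoxin, which enlarges the aDN response.
5. Demand stimulus locking, with no matching signal in vehicle controls or drug-treated, retinal-free flies. Picrotoxin can cause activity unrelated to stimulation.
6. Test directness separately. If the drugs opened a route through other neurons, the trace could look the same.
7. Log drug-dependent responses as revealed by disinhibition. For persistent silence, verify stimulation in a known target and log the result as inconclusive.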